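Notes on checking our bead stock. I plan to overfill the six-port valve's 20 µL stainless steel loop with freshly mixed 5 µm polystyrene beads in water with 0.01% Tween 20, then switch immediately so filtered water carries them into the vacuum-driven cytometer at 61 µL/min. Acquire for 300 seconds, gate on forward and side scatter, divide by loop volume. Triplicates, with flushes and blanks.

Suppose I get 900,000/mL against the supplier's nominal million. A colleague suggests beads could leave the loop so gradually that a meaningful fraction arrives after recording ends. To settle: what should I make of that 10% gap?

The measurement corresponds to 18,000 beads against an expected 20,000. Counting noise is about 0.75% per injection, so chance cannot explain the gap. If the answer were wrong despite good triplicates and blanks, the cause would have to repeat in every run and leave nothing in the next.

Slow washout fits that description, because the flush could remove late beads before a blank revealed them. However, 300 seconds at 61 µL/min delivers 305 µL, or about 15 loop volumes. Beads this large barely diffuse, so those near the wall do lag. For ideal laminar flow, the fraction remaining after N volumes is about 1/(4N), here 1.6%. Leaving 10% behind would correspond to only 2.5 volumes, or about 50 seconds of recording.

Settling could lengthen that tail, but the beads sink at only roughly 0.7 µm per second, and most leave the loop within 20 seconds. Those reaching the wall tend to roll onward, with Tween discouraging adhesion. Allowing for this and for short connecting tubing, a rough loss of a few percent is credible, while the full 10% is unlikely.

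The loop volume is also invisible to these controls. A nominal 20 µL loop that actually holds 18 µL would give exactly this result with excellent repeatability, and an error of that order is plausible for uncalibrated tubing. The supplier's figure is similarly approximate. If it was derived from solids content, a 3% diameter error would shift it by about 9%.

The stock is best reported as about 9 × 10^5/mL, based on nominal loop volume and consistent with the supplier's nominal million. Late arrival is probably a minor contributor, and 300 seconds is a reasonable window. The existing time record can confirm this, since the final minute should contain only around 1% of events or fewer. If accuracy better than 10% matters, calibrating the loop is the most useful next step.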